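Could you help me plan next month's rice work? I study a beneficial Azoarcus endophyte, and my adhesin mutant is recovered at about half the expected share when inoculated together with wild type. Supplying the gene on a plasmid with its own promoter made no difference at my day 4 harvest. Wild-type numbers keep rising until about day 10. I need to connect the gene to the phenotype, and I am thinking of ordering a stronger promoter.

Keep your construct and extend the experiment first. Plasmid rescue can emerge long after the defect does. That evidence is narrow and comes from leaf bacteria, so check the timing in rice.

Harvest around days 4, 10 and 20, confirming that the last lies well into the plateau and naming it your primary endpoint beforehand. Compete mutant and complemented mutant separately against wild type. Divide recovered ratios by inoculum ratios and compare their logarithms, with confidence intervals. Look for the complemented strain to surpass the mutant and approach wild type while the mutant stays behind.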